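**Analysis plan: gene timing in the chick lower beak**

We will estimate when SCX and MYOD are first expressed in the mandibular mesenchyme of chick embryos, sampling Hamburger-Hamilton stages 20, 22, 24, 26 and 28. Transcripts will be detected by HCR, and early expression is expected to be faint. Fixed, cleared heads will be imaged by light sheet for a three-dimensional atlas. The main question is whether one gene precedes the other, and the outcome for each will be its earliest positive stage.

**Origin of the measurements.** An earliest positive stage is recorded when expression first exceeds what a workflow can detect, which may be after transcription begins. In the mouse, fixed and cleared whole mounts show no jaw Scx at E11.5, even when doubled probe clearly labels ribs and limb. Unfixed, fresh-frozen sections nevertheless show low facial Scx at that stage. Whether chick tissue behaves this way is unproven, but a similar miss could create a false order. We will therefore begin with sections as the source of timing data and check them against the atlas.

**Specimens.** Separate embryos at every stage will be embedded unfixed in OCT, frozen, and cryosectioned through the mandibular region. No stage will be omitted because it looks negative in the atlas, however well other tissues stain.

**Detection.** HCR for both genes will be performed directly on the slides. Sections will be imaged by confocal without clearing. Each run will include a no-probe slide acquired with the same settings.

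**Scoring.** A gene will be called positive when its signal exceeds that control and falls within mandibular mesenchyme, as identified from anatomical landmarks. Signal in other facial regions will be recorded separately and will not count toward the mandibular date.

**Agreement with the atlas.** We will tabulate section and whole-mount calls by stage. Where sections are positive and whole mounts are blank, the section result will set the date. We will not attribute a discrepancy to any single step, because the workflows differ in several.

**Reporting.** Each result will be given as the earliest detection by the stated method. A gene present at stage 20 will be assigned an onset at or before stage 20. SCX signal will not be taken as proof of tendon cells. If both genes are present at stage 20, we will section younger embryos before assigning an order.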